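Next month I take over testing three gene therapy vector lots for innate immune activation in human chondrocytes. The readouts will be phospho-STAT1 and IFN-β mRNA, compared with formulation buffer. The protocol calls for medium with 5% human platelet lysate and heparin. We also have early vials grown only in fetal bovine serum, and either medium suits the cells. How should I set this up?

Calling a vector quiet means little unless my buffer wells are quiet too. In DBTRG-05MG glioblastoma cells, lysate medium with heparin lifts STAT1, STAT2 and IRF3 phosphorylation unprompted, even at 2.5% lysate, while 10% serum gives a lower baseline. Chondrocytes may share that behaviour, and a vector-to-buffer ratio would keep it out of sight.

Avoiding the risk costs me almost nothing. I will thaw the serum-only vials, include an interferon-treated positive control, and run vector and buffer wells alike in 10% fetal bovine serum with no lysate or heparin.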